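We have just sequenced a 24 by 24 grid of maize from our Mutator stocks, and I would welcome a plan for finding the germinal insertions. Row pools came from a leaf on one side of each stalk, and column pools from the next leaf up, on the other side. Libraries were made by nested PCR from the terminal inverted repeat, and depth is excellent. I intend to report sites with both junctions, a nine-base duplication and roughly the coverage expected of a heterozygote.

Your two leaves came from opposite sides of the stalk, which gives you a better test than the one you propose. A somatic sector should reach only one axis, while a germinal insertion reaches both.

Even at excellent depth, a sizeable minority of real sites, perhaps a quarter, may show just one junction. Counts can also span hundreds of times between insertions, probably because repeat variants and flanks affect amplification and alignment. Your filters would discard many good alleles. Each insertion's recovery is nevertheless reproducible across pools.

Validate the transposon bases past the primer, shift reverse starts eight bases left, and sum both ends. Rescale every pool to the mean pool total. Take a low floor from unrelated pools, then call sites exceeding it in exactly one row and one column, without requiring both ends or closely matched counts. Single-axis sites are probably somatic, ubiquitous ones are ancestral, and those in several rows and columns need genotyping.

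Check that row and column counts correlate, measure your own end bias, and include weak and one-ended calls in progeny tests.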